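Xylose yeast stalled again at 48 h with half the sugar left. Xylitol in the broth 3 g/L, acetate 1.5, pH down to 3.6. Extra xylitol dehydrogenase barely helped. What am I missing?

My best bet is acetic acid stress. At pH 3.6, over 90% of your acetate is undissociated and can enter the cells, and slow xylose fermentation supplies little ATP for pumping protons out. Hold the pH at 5.5 with base, or use 50 to 100 mM citrate buffer in flasks and check it daily. If you use ammonium sulfate, switching to urea will reduce the acidification.

There are three other candidates, in this order:

- Cofactor imbalance may be limiting the pathway. Xylose reductase prefers NADPH while the dehydrogenase needs NAD+, so extra enzyme does little when NAD+ is scarce. Try modestly more aeration, then an NADH-preferring reductase.
- Nitrogen or vitamins may have run out, particularly in minimal medium, which a supplement would fix.
- Downstream flux may be too slow, which calls for moderate xylulokinase overexpression and more transaldolase and transketolase.

To tell these apart, split a stalled culture into four flasks. Leave one alone, adjust one to pH 5.5, aerate one more and add nutrients to the last, then measure xylose, xylitol and ethanol over 24 hours. Check viability first, since dead cells won't respond, and repeat with a 24-hour culture if it is low.

I'd hold off on more engineering until you've done one run with pH control from the start. If xylitol still accumulates then, tackle the cofactors first.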